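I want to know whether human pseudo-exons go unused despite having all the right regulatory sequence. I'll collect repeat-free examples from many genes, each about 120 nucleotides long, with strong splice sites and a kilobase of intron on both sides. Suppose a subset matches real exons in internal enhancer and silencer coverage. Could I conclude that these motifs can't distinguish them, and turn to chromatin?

Not yet. You'd be equating two things by their levels while leaving their backgrounds unmatched. The same level can be a peak in one landscape and flat ground in another.

Your subset may come from uniformly favourable introns, while the real exons have flanks poorer in enhancers and richer in silencers. You could invoke chromatin for a difference still visible in sequence.

Compare both sets with their own flanks, because that contrast discriminates better, especially for silencers. For each list, compute (De − Di) / max(De, Di). De is the fraction covered in the exon, ignoring 3 nucleotides at each end. Di is the fraction in 100 nucleotides per side, ignoring the adjacent 20 upstream and 6 downstream. If your subset stays near zero while exons approach +0.25 for enhancers and −0.4 for silencers, the motifs do distinguish them, although that wouldn't prove that the spliceosome senses the contrast.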